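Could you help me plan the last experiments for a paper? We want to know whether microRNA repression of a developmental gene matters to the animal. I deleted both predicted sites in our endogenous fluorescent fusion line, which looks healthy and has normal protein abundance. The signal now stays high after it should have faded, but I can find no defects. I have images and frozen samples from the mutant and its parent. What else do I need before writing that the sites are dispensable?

Your only mutant overexpresses a tagged protein. A tag can leave appearance and abundance normal while reducing activity enough to keep an excess below the threshold for defects. The first step below therefore matters most.

1. Make identical edits in untagged and tagged animals, and keep both parents as controls. Inject each strain, because crossing cannot practically separate adjacent changes.

2. Remove the sites precisely, singly and together, since they may be redundant. Deleting the whole 3′ UTR could also remove elements that promote expression.

3. Measure expression in the tagged lines, matching stage and cell type. Fold derepression = (mutant fluorescence − background) / (tagged parent fluorescence − background). Use RT-qPCR to check that mRNA changes similarly in both backgrounds.

4. Pilot several rearing temperatures before settling on scoring conditions, because defects may be stronger at one of them.

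5. Score all lines together on a graded scale, and base your conclusion on the untagged animals. Similar derepression with milder defects in tagged animals points to interference by the tag.

6. Measure a direct target of the protein in both parents. If the protein is a repressor, higher target levels in the tagged parent suggest a weakened fusion.

7. Before calling a site dispensable, remove a parallel repressor and compare the combination with that repressor mutant alone. The combination may be lethal, so maintain it with a rescuing array or equivalent transgene and score progeny that lose it.

Don't clear the tag just because a severe genotype looks equally bad in both backgrounds. Enough overexpression can push even a weakened protein past the threshold. If a moderate allele behaves alike in both, you can use the tagged line for phenotyping too.

The evidence for this masking comes from one protein with one tag, so your fusion may be fine. Either way, your images remain useful as expression data.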